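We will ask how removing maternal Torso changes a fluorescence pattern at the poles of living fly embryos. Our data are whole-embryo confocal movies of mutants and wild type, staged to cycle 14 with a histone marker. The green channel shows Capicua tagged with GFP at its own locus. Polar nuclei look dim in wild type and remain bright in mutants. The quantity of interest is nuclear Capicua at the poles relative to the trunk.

We will use ordinary pole-to-trunk ratios. These can mislead when PIP3 is inferred from a strongly expressed Grp1 lipid sensor, which may stay polar without Torso, perhaps by binding other lipids. Here GFP is attached to the very protein being measured, so bright mutant nuclei can be read as retained Capicua.

For each embryo, we will subtract background and divide mean nuclear intensity at each pole by mean nuclear intensity in the trunk. We will compare stage-matched genotypes by Mann–Whitney test, treating embryos as replicates and the two poles separately.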